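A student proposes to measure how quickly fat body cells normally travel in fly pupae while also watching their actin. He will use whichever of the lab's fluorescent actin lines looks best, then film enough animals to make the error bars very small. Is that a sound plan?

Each pupa yields normal speed + reporter effect + random variation. Averaging n pupae shrinks the random error by √n but leaves the reporter effect intact. Attractive images don't remove it either, since GMA-GFP and Utrophin-GFP label these cells well yet can change their speed. His plan could therefore give a precise, wrong answer.

Subtracting the mean of reporter-free siblings isolates the effect, provided both groups are tracked by their nuclei. He should choose LifeAct-GFP, which can leave speed detectably unchanged here, and, for an unchecked line, require the difference's confidence interval to exclude any important bias.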